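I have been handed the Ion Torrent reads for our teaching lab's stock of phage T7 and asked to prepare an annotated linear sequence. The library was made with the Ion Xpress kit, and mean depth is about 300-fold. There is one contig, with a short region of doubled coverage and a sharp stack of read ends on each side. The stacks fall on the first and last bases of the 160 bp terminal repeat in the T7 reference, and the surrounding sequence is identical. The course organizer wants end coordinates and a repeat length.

The step that matters most is comparing my candidate ends with independently established termini, and here they match at both ends. T7's ends were determined directly from its DNA, long before this kind of library existed. I can use the positions as they stand.

I would be more careful with a new isolate. A stack of read ends only shows where the sequenced fragments stop. When a library underrepresents the tip of a genome, the stack and the coverage step retreat together, and Ion Torrent data can leave one end roughly 75 bp short while getting the other right. That size is only loosely established. In that situation I would call the ends approximate and the repeat a likely minimum until I had run-off Sanger traces from virion DNA.

Such a loss would have put at least one of my stacks inside the known repeat and left a span shorter than 160 bp. Mine enclose the whole repeat, so the terminal bases clearly reached this library. The identical surrounding sequence also means that I am not stretching a comparison with some distant relative.

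That leaves the ordinary finishing work.

1. I will confirm that reads bridge the contig ends, since the assembler will have opened the collapsed circle at an arbitrary point.
2. I will note the contig coordinates of the two stacks and orient the sequence to match the reference.
3. I will reopen the circle at the first base of the repeat and append a second copy of the repeat at the far end. The linear length will be the circle's length plus 160 bp.
4. I will align the result to the reference and inspect any differences, especially in homopolymers, where this instrument often miscounts.
5. I will annotate the first and last 160 bases as direct terminal repeats.

My note to the organizer will give exact coordinates and say that both read-derived ends coincide with the established T7 termini. I have no reason to order primers or attach an outward allowance.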